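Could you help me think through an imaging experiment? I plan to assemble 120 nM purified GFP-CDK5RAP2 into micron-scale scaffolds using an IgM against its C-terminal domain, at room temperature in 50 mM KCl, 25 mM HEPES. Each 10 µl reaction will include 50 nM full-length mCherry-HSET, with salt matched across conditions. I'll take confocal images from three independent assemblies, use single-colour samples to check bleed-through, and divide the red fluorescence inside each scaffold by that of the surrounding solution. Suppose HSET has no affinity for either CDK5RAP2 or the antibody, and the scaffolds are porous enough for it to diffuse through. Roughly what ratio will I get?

Let's start with what we are dividing. If HSET enters freely and binds nothing, its concentration in the scaffold's pore water matches that outside. Laser power and detector gain then cancel, provided we subtract the dark offset and measure both regions in the same plane.

What doesn't cancel? Protein occupies some of the scaffold, leaving less room for HSET. We would need about half the volume to be inaccessible to halve the signal. A freely permeable network should exclude considerably less, and blur from the surrounding solution pulls the reading for a micron-sized object back towards one.

The scaffold also contains far more GFP than the solution, so green leakage adds mainly to our numerator. Against only 50 nM mCherry, even a small leak could matter. Our GFP-only scaffolds measure exactly this, however, so at identical settings we can subtract it or confirm that sequential acquisition removes it.

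Could mCherry itself stick? To double the signal, we would need about as much bound protein as free protein within the scaffold. mCherry is a soluble monomer with little tendency to associate with GFP, and neither component offers an obvious binding site. Density alone would exclude it rather than concentrate it, so appreciable enrichment through the tag is unlikely.

We should get a ratio of about 1, perhaps slightly lower from excluded volume, roughly 0.8–1.0. The scaffolds will be bright in green and nearly invisible, or faintly dark, in red.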